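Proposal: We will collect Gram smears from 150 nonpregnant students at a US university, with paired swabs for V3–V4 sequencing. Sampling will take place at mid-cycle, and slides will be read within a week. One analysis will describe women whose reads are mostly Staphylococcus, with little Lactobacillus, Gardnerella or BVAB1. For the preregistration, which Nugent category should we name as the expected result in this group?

Review: This group is defined by an organism for which the scoring system has no place. When a scale is carried beyond the cases it was built around, its written rules may stop predicting what observers record, and only observations can show which way it departs.

On paper, these women collect four points for lacking lactobacilli and nothing for their cocci, which suggests 4–6. That forecast is likely to be a category too high, and a perfectly ordinary set of smears would then look like a laboratory error or a discovery.

Please register 0–3 as the most common result, allowing for higher individual scores. That is where Staphylococcus- and Enterococcus-dominated communities usually fall, for reasons still unknown. A small Lactobacillus read fraction does not dependably push the score up.

State that your expectation rests on paired smears and profiles for this particular subtype, IV-C4, and identify it with fixed reference centroids. Report its blinded scores separately from the rest of IV-C, giving the number of women. The subtype is rare, so promise no exact percentage.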